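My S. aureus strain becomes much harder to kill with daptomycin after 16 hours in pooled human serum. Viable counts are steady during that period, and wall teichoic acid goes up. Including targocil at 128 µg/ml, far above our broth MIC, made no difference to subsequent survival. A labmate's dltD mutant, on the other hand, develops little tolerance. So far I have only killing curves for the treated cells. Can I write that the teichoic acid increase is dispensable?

Not yet, because the increase may still have happened. In serum, targocil can leave D-alanylated wall teichoic acid (WTA) above broth levels even at that dose. Its broth MIC and its role as an export inhibitor do not establish a block, and growth cannot report drug activity in cells that are not multiplying.

1. Set up separate serum cultures with tarocin A1 at 64 µg/ml and tunicamycin at 128 µg/ml for the whole incubation. These inhibit the first enzyme, TarO, and can prevent the rise completely. Use both, since tunicamycin can also inhibit peptidoglycan synthesis. Keep targocil for comparison.
2. Include exponential broth and serum-only controls, use a single serum batch, and confirm by plating that every dose is sublethal.
3. Extract WTA from equal cell numbers. Quantify it by native polyacrylamide electrophoresis with alcian blue staining, and measure D-alanine enzymatically in those extracts. Expect serum alone to roughly double the polymer and triple its D-alanine.
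4. Calculate (inhibitor − broth)/(serum − broth) for each readout. This is the deciding check. Near zero means the rise was blocked. Otherwise, adjust the dose or change the inhibitor before interpreting survival.
5. Challenge every group with daptomycin in serum, including the broth-grown cells, so that protein binding is matched.
6. Measure peptidoglycan by dry weight or fluorescent D-amino acid incorporation. Its accumulation contributes to tolerance, and sublethal fosfomycin lets you test that contribution.

If tolerance survives both verified blocks, you can call the increase dispensable. That would not contradict the mutant. Inhibitors leave pre-existing WTA in place, whereas deleting dltD removes D-alanylation altogether and can also reduce peptidoglycan accumulation.

Nobody knows why targocil falls short here. The evidence covers one strain background, single doses and one incubation time, so rely on your own extracts and repeat the check if you change strain or medium.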